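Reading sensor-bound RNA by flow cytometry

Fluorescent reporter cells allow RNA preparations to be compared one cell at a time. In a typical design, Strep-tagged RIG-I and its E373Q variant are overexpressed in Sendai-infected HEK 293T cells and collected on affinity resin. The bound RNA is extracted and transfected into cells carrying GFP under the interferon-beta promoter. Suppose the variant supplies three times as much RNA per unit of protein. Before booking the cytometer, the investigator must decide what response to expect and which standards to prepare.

Design the run for a variant signal close to background. Simple dilution predicts one-third of wild-type activity per nanogram, but this assumes that the variant retains its full load of viral RNA. RIG-I uses ATP hydrolysis to leave host duplexes. E373Q cannot do so and apparently accumulates on abundant host RNA, especially 28S rRNA, leaving little protein for viral ligands. Its bound RNA is therefore essentially non-stimulatory, and changing the resin or detector will not restore ligand that was never captured.

First, define background with pulldowns of an irrelevant protein and an RNA-binding mutant from infected cells, and use these samples to set the GFP gate. Include K270I if possible, because this ATP-binding mutant still recovers stimulatory RNA.

Second, record yields and compare 28S:18S ratios in eluates and inputs. Selective enrichment of 28S suggests trapping on ribosomes.

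Third, transfect equal masses, beginning near 250 ng per well of a 24-well plate. Dilute the wild-type preparation serially until its response disappears. The low end matters most, since it determines how large a loss can be demonstrated.

Fourth, subtract background from the GFP-positive fractions and use the curve to calculate A, the equivalent wild-type mass divided by the mass transfected. Multiply by Y, the variant-to-wild-type ratio of RNA yield per recovered protein. Dilution alone gives A × Y near one, whereas a much smaller product indicates lost stimulatory RNA. For an undetectable response, report an upper bound.

Finally, quantify viral RNA in inputs and eluates, since interferon induced by the variant could have suppressed infection. Mix the two preparations to test for reporter inhibition.

These checks matter because competition is an inferred explanation. The expectation comes from interferon-stimulated response element reporters, and although an interferon-beta reporter should behave similarly, no exact fold difference is assured.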